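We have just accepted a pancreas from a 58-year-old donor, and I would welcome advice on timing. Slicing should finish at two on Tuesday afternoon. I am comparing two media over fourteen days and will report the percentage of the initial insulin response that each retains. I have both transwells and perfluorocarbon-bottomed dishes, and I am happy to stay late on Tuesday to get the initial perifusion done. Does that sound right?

Take your initial value on Wednesday. On Tuesday night the slices will probably still be underresponding from the cutting, even after a full washout. With that as your denominator, both media would appear to retain more function than they do.

On Tuesday, put the baseline slices in the perfluorocarbon dishes, coated with collagen and fibronectin. These supply oxygen better than submerged transwells. Allow up to three slices and 1 mL of medium with protease inhibitors per 35 mm dish, hold them at 30 °C, and change the medium every 8–12 hours.

At two on Wednesday, begin 60–90 minutes of shaking in Krebs buffer with 3 mM glucose at 37 °C, then flush for 90 minutes at 100 µL/min. Start your glucose and KCl series at around five. Express each fraction relative to mean basal insulin, and use this curve's area as the denominator for both media.

The one-day interval rests on few data. If you do stay late, run adjacent slices on Tuesday purely to see how much difference resting makes.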